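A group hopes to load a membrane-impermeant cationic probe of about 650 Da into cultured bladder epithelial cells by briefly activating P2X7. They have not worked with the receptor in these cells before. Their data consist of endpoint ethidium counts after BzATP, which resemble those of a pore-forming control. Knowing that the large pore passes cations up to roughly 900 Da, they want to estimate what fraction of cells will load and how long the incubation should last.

First measure entry of a larger dye, TO-PRO-3, alongside ethidium over time. The reason follows from how a cell becomes positive.

In a simple model, entry begins after delay d, and fluorescence above baseline then grows at rate k:

F(t) = k(t − d).

The cell crosses threshold H at time d + H/k. An endpoint count at time T therefore measures only the fraction satisfying d + H/k ≤ T.

Early and late cells count equally, so timing must be measured directly. More importantly, k depends on the dye. Restricted permeability can give an adequate k for ethidium and nearly zero for something larger. Matching ethidium counts could thus accompany no probe loading at all.

The procedure follows:

1. To vary the permeant, run ethidium bromide and TO-PRO-3 (394 and 671 Da as salts) in parallel wells of bladder and control cells.
2. To attribute entry to P2X7, include vehicle, agonist, and agonist plus selective antagonist. Confirm an antagonist-sensitive calcium response requiring extracellular calcium.
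3. To resolve onset, image every few seconds for at least 20 minutes at 37°C and controlled pH. Use excitation/emission of 543/605 nm and 633/661 nm respectively.
4. Threshold each dye at its vehicle mean plus three standard deviations. Excluding shedding cells, report positive fractions and first crossing times.
5. Check blebbing, then caspase-3 and survival at about 20 hours.

Antagonist-sensitive entry of both supports the pore, and TO-PRO-3's fraction and timing offer starting estimates for loading. Exclusion by the control calls for troubleshooting. Exclusion by bladder cells alone, despite longer or stronger stimulation, means no large pore was detected under these conditions.

In that event, retest differentiated cultures and seek truncated receptors by splice-junction PCR and an antibody not requiring the C-terminus. That association is correlational, from one epithelial line, and ethidium's route remains unknown. Because the dyes also differ in charge, they set no exact cutoff, so finish by testing the probe itself.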